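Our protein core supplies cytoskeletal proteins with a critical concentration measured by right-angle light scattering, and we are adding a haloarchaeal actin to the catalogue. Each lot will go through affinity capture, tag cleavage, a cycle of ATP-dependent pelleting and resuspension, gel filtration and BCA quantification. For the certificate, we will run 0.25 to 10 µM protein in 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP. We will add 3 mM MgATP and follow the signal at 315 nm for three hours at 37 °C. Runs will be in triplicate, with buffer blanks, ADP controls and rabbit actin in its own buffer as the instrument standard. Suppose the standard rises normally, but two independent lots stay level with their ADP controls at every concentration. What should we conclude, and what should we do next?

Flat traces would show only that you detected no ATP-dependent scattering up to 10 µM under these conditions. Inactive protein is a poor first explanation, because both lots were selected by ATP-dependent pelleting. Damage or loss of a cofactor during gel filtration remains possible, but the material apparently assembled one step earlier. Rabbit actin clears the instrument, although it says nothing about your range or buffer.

Your purification and your certificate detect assembly in different ways, so could polymer register in one and be missed by the other? Short filaments might sediment while adding little scattered light. If so, the critical concentration could lie well inside your range.

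Principles alone cannot say whether that happens here. It has been found experimentally that haloarchaeal actin which pellets well can leave scattering flat for hours, and that PEG brings out a signal. It may do so by gathering filaments into bundles, although the evidence is thin and needs checking on your protein.

I would therefore hold the certificate, keep the lots, and compare your top concentration with and without 17.6% PEG 8000, each beside matched ADP controls and blanks. Inspect the mixtures for crystals, since PEG lowers KCl solubility. If only the ATP sample rises in PEG, run the whole titration that way. Crowding may move the breakpoint, so report it as apparent, alongside a value from pelleting without PEG.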